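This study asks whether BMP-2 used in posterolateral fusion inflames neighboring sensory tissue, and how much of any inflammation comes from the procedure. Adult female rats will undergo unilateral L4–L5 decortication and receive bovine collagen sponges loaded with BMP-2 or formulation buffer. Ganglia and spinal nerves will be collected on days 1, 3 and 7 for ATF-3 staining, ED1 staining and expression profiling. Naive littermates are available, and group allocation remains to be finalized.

A quick analysis would assign any macrophage rise shared by both groups to operative injury, overstating the role of surgery. A sponge carrying only buffer can recruit macrophages to neural tissue beyond its apparent contact. ATF-3 cannot settle the cause, because the operation can induce it equally while attracting fewer macrophages.

We will therefore add a group with identical exposure and decortication but no implant. For each outcome and day, we will estimate three differences with confidence intervals.

1. The surgical effect is surgery alone minus naive.
2. The implant effect is buffer sponge minus surgery alone.
3. The added drug effect is BMP-2 sponge minus buffer sponge.

The primary outcome will be day 7 ED1-positive cells per area in ganglion and nerve, since bulk CD68 mRNA can miss differences. An implant effect on counts with similar ATF-3 will indicate that injury alone is an inadequate explanation. We will examine timing and inflammatory transcripts before calling those cells harmful. Prior evidence is sparse, and our implant estimate will combine collagen with buffer.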